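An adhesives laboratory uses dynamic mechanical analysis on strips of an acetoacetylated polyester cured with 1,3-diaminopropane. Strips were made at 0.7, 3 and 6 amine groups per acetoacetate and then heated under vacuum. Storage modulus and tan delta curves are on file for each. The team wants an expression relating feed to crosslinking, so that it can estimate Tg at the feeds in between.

Most people would first fit a curve that rises and saturates, assuming that stripping turns every pendant amine into a bridge. That fit would probably miss a maximum between 0.7 and 3.

Excess feed leaves diamines bound at one end. Folding back onto the enamine gives a ring of three spacer carbons, two nitrogens and one more carbon. This six-membered aminal apparently withstands stripping and connects nothing. If c is the fraction of sites in rings and u the fraction unreacted, the bridging fraction after pendant amines are gone is

b = 1 − u − c.

Adding amine first reduces u, then increases c. Hence b and Tg should peak near stoichiometry.

Add strips at 1.0, 1.2, 1.5, 2.0 and 2.5, with a long diamine series that should plateau. At one frequency, record the position and width of the tan delta peak. Estimate strand density from the rubbery modulus as ν ≈ E′/(3RT), because nitrogen content cannot distinguish rings from bridges. The mechanism remains unproven, so look for infrared bands at 1739 and 1238 cm⁻¹ without the ketone at 1714 cm⁻¹.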